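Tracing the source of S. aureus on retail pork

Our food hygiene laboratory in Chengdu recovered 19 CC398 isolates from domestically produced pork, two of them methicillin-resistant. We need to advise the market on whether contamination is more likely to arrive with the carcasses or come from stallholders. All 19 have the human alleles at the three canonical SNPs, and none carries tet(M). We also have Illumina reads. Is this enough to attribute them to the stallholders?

No, because strains from Chinese pigs can give both results. The SNPs recognise the classic livestock lineage prevalent in Europe and North America, which usually carries tet(M). China has another animal-adapted lineage that includes MRSA and types as human. Your reads can separate it from human-associated CC398.

1. Collect Chinese animal CC398 genomes. This matters most, since without them an animal clade can pass for one more human branch. Keep methicillin-susceptible genomes, which make up most of that clade. Add regional farm worker and patient genomes and international references.

2. Build a core-genome tree with your pork isolates, masking recombination. Use the three SNPs only to find the classic livestock clade, and do not label everything else human.

3. Annotate all clades with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

4. Assign by supported clade. Isolates that group with Chinese animal strains and lack a complete immune evasion cluster are regional livestock. The genes tet(L), erm(B) and aac(6')-aph(2''), and sometimes fexA, support this. Those that group with human strains and generally retain immune evasion genes are human-associated. Leave the rest unresolved.

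5. If you want markers for routine screening, compare local farm and hospital collections from the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other. Farm MRSA may be overwhelmingly CC9, so check that the markers hold within CC398.

6. Confirm that hosts and gene content agree across each clade. No gene decides alone, and aac(6')-aph(2'') is common in hospital lineages too.

The regional clade's frequency is poorly known, so do not assume your isolates belong to it. Ancestry also cannot show who contaminated a particular cut. Swabbing incoming carcasses and stallholders would help with that.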